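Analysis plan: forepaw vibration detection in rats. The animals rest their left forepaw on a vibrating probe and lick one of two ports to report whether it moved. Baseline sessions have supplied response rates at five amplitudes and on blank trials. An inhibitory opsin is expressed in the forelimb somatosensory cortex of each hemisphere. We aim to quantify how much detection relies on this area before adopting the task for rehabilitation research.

We will silence both hemispheres together, as well as each separately, at equal light per site. Contralateral silencing can promote "no" and ipsilateral silencing "yes", so contrasting them would inflate the deficit.

Each condition will receive a logistic fit against amplitude and be compared with laser-off trials. Because evidence is mixed across laboratories and may not transfer to rats, we will first verify that opposing shifts in intercept and false alarms cancel bilaterally. Only then will the bilateral slope loss, which may be small, serve as our estimate of the sensory contribution.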